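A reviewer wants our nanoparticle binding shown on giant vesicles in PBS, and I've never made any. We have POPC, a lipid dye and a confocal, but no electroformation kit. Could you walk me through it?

Use gel-assisted swelling on polyvinyl alcohol (PVA), which works in PBS and takes an afternoon.

1. Stir 5% (w/v) fully hydrolyzed, high molecular weight PVA in water at 90°C until clear.
2. Spread 100 µl on a clean coverslip, drain the excess and dry at 50°C for 30 minutes.
3. Prepare 1 mg/ml POPC in chloroform with 0.2 mol% dye. In a hood, spread about 5 µl evenly over a 22 mm circle of the PVA with a glass syringe. Keep it thin, because in PBS vesicles tend to grow as crowded domes attached to the film.
4. Dry under vacuum for 30 minutes.
5. Make a well with a greased O-ring, add 300 µl of PBS containing 50 mM sucrose, and leave covered in the dark for 45 minutes at room temperature.
6. Check for vesicles on the film, then free them by gently pipetting 200 µl up and down just above it. Avoid tapping, which releases clusters in PBS, and sonication, which damages them. Collect with a cut pipette tip and use them that day.
7. Block an imaging chamber with 1 mg/ml casein or BSA for 20 minutes so they don't burst, and rinse well, since free protein can coat your particles.
8. Add 30 µl of vesicles to 200 µl of PBS containing 50 mM glucose. The sugars balance osmotically and let the vesicles sink in about 20 minutes.
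9. Add nanoparticles in the same glucose buffer, incubate as in your existing assay, and image the equators of clean, isolated vesicles around 10 to 30 µm across.

Binding appears as a ring in the particle channel, assuming the particles are fluorescent (try reflection mode for metal ones). Scan sequentially, and include vesicles alone to check bleed-through, plus a nonbinding particle if available. For the reviewer, quantify rim intensity on about 30 vesicles from each of three preparations.

If the buffer must be strictly PBS, omit both sugars and allow longer to find vesicles. If you get clusters, use less lipid. If yield is poor, try a dried film of 1% ultralow-gelling agarose, although it leaves more residue in the vesicles.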